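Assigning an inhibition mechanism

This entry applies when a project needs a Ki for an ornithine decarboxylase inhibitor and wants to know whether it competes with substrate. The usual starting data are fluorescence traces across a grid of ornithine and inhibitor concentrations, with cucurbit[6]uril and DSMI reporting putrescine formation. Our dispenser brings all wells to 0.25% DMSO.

1. Do not fit traces recorded at this solvent level. DMSO competes with the dye for cucurbit[6]uril, leaving a signal fraction of about 1/(1 + DMSO%/0.056), or under a fifth here. Equal solvent across the grid only makes every rate hard to measure.

2. Aim for 0.005% DMSO or less at detection. Evidence for this figure is limited, so confirm it by titrating DMSO into reporter with and without saturating putrescine.

3. Repeat the grid using inhibitor in water if it dissolves, since this preserves continuous reading. Otherwise, omit the reporter and dilute timed aliquots at least 50-fold into it. Read promptly, because the enzyme may keep working.

4. Calibrate with putrescine standards matched for solvent and each ornithine level. Dilution may leave the low-substrate reactions undetectable, and these are essential for distinguishing mechanisms.

5. Check enzyme-free vehicle and inhibitor wells for normal brightness and a normal drop on adding putrescine, because the compound might also bind the host.

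6. Only then fit the initial rates to inhibition models and estimate Ki.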